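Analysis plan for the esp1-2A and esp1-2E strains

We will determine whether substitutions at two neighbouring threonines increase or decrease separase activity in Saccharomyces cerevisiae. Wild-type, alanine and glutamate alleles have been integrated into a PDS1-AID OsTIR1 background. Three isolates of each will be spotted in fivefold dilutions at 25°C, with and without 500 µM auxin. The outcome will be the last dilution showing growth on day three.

The default analysis would treat auxin-treated cells as securin nulls and score added sickness as lost separase function. We will avoid it because residual securin can leave growth limited by excessive activity, and even true nulls can be harmed by either mutant class. Our decision rule will depend on a control comparing centromeric wild-type ESP1 with empty vector in the parent on auxin. If the extra copy reduces growth, we will classify aggravating alleles as more active and suppressing alleles as less active. If it rescues, we will discard this rule. If nothing changes, we will report the assay as uncalibrated.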